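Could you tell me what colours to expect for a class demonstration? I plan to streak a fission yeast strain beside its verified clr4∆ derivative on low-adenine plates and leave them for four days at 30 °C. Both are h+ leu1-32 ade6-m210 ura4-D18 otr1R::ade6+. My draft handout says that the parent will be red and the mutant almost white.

Your handout assigns a fixed shade to complete loss of silencing. Pigment is an indirect readout, so the rest of the genotype can shift that shade. Here the known difficulty arises with the deletion allele ade6-DN/N at the endogenous locus. In that background clr4∆ can be distinctly pink, and a screener should pick matching pinks, since whiter colonies may have other defects.

Your strains, however, carry ade6-m210, the missense allele with which clr4∆ is faint pink and often called white. The familiar description therefore applies.

Keep the handout and plate as planned, expecting a red parent and a faint pink to nearly white mutant. Laboratories differ on the exact shade, so have the students confirm it from the two streaks they will already be comparing.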